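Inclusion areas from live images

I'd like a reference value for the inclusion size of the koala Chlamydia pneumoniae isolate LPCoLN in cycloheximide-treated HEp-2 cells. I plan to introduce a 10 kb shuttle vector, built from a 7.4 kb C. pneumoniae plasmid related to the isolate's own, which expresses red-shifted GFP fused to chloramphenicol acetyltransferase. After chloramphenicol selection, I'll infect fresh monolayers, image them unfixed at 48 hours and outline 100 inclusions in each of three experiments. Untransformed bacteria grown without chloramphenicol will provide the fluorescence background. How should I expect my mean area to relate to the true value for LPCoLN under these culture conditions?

Inclusion area at 48 hours mainly reflects how far the bacteria have multiplied and how much the vacuole has expanded. Since you will measure transformants, the question is whether carrying the vector and making the fusion protein slows them enough to shrink or distort their inclusions.

The extra DNA is a very small load. LPCoLN already maintains a 7.4 kb plasmid, and a vector with a closely related replicon should displace it during selection while supplying equivalent plasmid genes. That includes the functions that regulate other chlamydial genes, so you should not get the altered phenotype of a plasmid-free strain. The net addition is about 2.6 kb per copy. At roughly five to ten copies, that is only 1 to 2% of a 1.2 Mb genome.

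The fusion protein is also unlikely to cost much. GFP and chloramphenicol acetyltransferase are generally well tolerated, and the fusion stays inside the bacteria, where it has no direct way to remodel the inclusion membrane. Geometry further softens any small growth penalty. For a roughly spherical inclusion, area scales with volume to the two-thirds power, so even a 10% loss of volume would reduce area by only about 7%. That is comparable to ordinary variation between infections. A substantial bias would require a marked growth defect, and nothing about this construct suggests one.

Live imaging avoids fixation shrinkage, and the fluorescent bacteria should give you a usable outline. Calculate a mean for each set of 100 inclusions, then report the average and spread of those three means, along with the infection dose and culture conditions.

You should expect your mean area to be close to the true value for LPCoLN, within normal experimental variation, and you can use it as your 48-hour reference in cycloheximide-treated HEp-2 cells.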